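Density gradients are meant to isolate virus shells so that their contents can be identified. However, cellular RNA can reach the same band and survive nuclease treatment without any shell. Unless virus-free cells are processed alongside, it gets listed as cargo.

Purified photosynthetic complexes pose a similar difficulty. Loose pigment travels with them in unequal amounts, so subtracting normal from mutant spectra can suggest that built-in pigments have changed. In both cases, whatever accompanies a structure is counted as part of it.

**Exercise**

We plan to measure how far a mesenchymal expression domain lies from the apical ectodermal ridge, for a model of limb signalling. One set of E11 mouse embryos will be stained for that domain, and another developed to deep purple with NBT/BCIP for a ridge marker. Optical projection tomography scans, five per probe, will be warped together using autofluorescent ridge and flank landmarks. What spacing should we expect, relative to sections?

**Solution**

The measurement depends on telling a structure from what touches it, and failure makes outside material appear internal. Mesenchyme corresponds to the shell or complex, and ridge signal to the accompanying RNA or pigment.

Deep stain conceals the ridge's autofluorescence. You might predict that landmarks placed too low would push its signal outward and widen the spacing. In fact it spreads into the mesenchyme, probably through both poor landmarks and limited resolution. Expect the spacing to shrink or become overlap, understating the signalling distance.

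Unlike loose pigment, the ridge can't be discarded, since alignment needs it. Keep it visible with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. Even then, warped maps can't reliably separate touching layers, so take the model's distance from double-labelled sections.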